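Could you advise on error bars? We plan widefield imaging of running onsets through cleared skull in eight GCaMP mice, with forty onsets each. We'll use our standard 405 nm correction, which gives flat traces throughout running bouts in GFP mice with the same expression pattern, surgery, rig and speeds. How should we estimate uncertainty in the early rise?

Error bars cannot rescue a signal that partly reports other material in the light path, so I considered that first. Through cleared skull, running can produce a quick rise and slow fall without a calcium indicator, probably because blood absorption changes. To bias your estimate, that artifact would have to survive correction, as it sometimes does. Your matched GFP traces are flat, however, which is the evidence that makes a correction reasonable to use.

Proceed with your standard pipeline. Fix the early window beforehand and average corrected ΔF/F within each mouse. Bootstrap by resampling mice, then onsets within mice, and report the 95% interval with eight animals as your sample size.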